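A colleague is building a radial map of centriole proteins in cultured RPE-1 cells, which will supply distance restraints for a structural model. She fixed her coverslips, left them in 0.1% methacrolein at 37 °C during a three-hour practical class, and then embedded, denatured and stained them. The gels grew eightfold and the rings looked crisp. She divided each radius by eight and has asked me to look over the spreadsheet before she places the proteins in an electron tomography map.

These radii should not go into the model yet. Hours in methacrolein restrict how far a centriole expands, probably through overfixation, while the gel around it swells normally. Her centrioles probably grew only about fivefold, so dividing by eight would put proteins roughly 40% too close to the axis. Crisp images cannot rule this out. I recommend a fresh preparation.

1. Anchor the fixed cells in 0.1% (v/v) methacrolein at 37 °C for just 7–10 minutes, separately from gelation. This is the decisive change, since even 20 minutes costs about 15% in diameter.
2. Remove the reagent at once and give two or three 5-minute PBS washes.
3. Polymerize for 1 hour at 37 °C in PBS with 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED.
4. Denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8.
5. Wash, expand, stain and re-expand, then measure the gel factor.
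6. Measure tubulin rings in about 20 end-on centrioles at a consistent position along their length. Divide the mean by an independently established native diameter for that marker. This local expansion should equal the gel factor.
7. Confirm that staining is continuous and that two concentric structures retain their known diameter ratio, which is essential for a radial map.

If the factors differ, she should compare 3, 7, 10 and 20 minutes of anchoring, because too little also reduces diameter, and then adjust denaturation. The right condition is the one that agrees with the gel, even if another gives bigger rings. The timing rests on limited centriole evidence, so she should complete this check before exporting restraints and repeat it with any new fixative or sodium acrylate batch.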